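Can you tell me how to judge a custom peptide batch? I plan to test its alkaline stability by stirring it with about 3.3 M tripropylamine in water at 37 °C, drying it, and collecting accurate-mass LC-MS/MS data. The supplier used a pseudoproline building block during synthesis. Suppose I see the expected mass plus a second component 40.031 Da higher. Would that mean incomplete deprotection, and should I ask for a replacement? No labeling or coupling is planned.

That result alone wouldn't justify a complaint. A retained pseudoproline protecting group can give that mass difference, but so does your incubation. Molar tripropylamine, including new or distilled material, carries trace propionaldehyde that condenses with peptides and loses water, adding 40.031 Da. The adduct withstands drying and acidic LC-MS, so it is easily mistaken for a synthesis impurity. Better mass accuracy won't separate the two explanations.

1. Analyze some peptide straight from the supplier's vial, without base. If the heavier component is already there, your incubation cannot account for that portion.
2. Incubate two further portions side by side, one with tripropylamine and one with a non-amine base at the same pH. Match the time, temperature, cleanup and drying.
3. Search for +40.031 Da on the N-terminus and any lysines, and compare the fragment evidence with placement at the pseudoproline site. Don't try to name the adduct's structure from its mass, since it may be either a Schiff base or a cyclic imidazolidinone.
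4. Read the samples together. A peak that appears only with tripropylamine points to the reagent. An adduct that appears in both incubations, but not in the starting material, points to another aldehyde source, such as a shared solvent.
5. If the reagent adduct obscures your stability measurement, mix 12 μmol n-propylamine and 131 μmol tripropylamine with water to a final volume of about 40 μL. Leave this for 20 minutes at room temperature, and only then add 2 nmol peptide, so the scavenger reaches the aldehyde first.
6. Check that the peak has disappeared. This dose removes detectable adduct with angiotensin II, and the chemistry should extend to your peptide, but the amount may not be enough. Check again with each new or aging bottle.

Contact the supplier if the untreated material contains the extra component. If it arises only in tripropylamine, keep the batch and repeat the stability test with pretreated amine.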